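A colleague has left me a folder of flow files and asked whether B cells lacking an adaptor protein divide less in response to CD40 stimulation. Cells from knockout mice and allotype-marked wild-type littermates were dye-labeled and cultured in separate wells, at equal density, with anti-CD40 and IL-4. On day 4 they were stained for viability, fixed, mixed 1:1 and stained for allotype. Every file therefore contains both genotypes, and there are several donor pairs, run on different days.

The usual approach is to subtract the wild-type value from the knockout value in each sample, and its weakness is that it assumes the knockout cells have left the wild-type cells unaffected. That can fail when both share a host and compete for limited help, because the gap then includes whatever happened to the neighbors. Here, though, each genotype had its own well, and the cells were fixed before they met. No division took place in the mixture. The wild-type cells are a sound baseline, and I can do the subtraction as usual.

First I will match each file to its donors and culture date, so that I know which samples are independent. Then I will gate single B cells that were alive at fixation and split them by allotype, checking that fixation has not blurred the markers.

Next I will find the undivided peak for each genotype and count generations from there. I will settle on a cutoff for highly divided cells before comparing the groups, and use it throughout. My readout will be the fraction of each genotype beyond that cutoff. Their shares of the tube tell me nothing about growth, since my colleague set those by mixing.

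After that I will average any replicate wells to get one value per donor mouse. For each littermate pair cultured together, I will take knockout minus wild type, then calculate the mean difference and its 95% confidence interval across pairs. I will plot the pairs by date to make sure that one unusual run is not carrying the result.

If the interval lies below zero, I will write that knockout B cells divide less under these culture conditions, and say by how much. If it is wide and spans zero, I will call the result inconclusive. I see no reason to request wild-type:wild-type control mixes.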